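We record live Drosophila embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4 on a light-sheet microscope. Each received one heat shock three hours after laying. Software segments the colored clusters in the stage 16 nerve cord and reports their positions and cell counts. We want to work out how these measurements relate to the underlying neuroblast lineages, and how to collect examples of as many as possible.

A color switch marks only the cell in which it occurs and that cell's subsequent descendants, and here switching appears to occur after a neuroblast delaminates, often after its first division.

First, consider coverage. If switching happened in the neuroectoderm, one early shock could reach every lineage. If it requires a delaminated neuroblast, a brief supply of recombinase favors those emerging around that time. Late neuroblasts therefore need their own shock.

Second, consider size. For a switch in the neuroblast, labeled progeny = total progeny − progeny of divisions before the switch. One missed division typically removes two cells, and further delay removes more. A late shock therefore represents early lineages poorly.

Together, these constraints call for two cohorts from one-hour collections at 25°C. Shock one at stages 5–8 (2.5–3.5 hours) and the other at stage 11 (6–7 hours), starting with 28 minutes at 37°C. Take early lineages from the first and late lineages from the second, treating segmented counts as minimums.

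The switching time is inferred, so check it by tabulating lineages by cohort.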